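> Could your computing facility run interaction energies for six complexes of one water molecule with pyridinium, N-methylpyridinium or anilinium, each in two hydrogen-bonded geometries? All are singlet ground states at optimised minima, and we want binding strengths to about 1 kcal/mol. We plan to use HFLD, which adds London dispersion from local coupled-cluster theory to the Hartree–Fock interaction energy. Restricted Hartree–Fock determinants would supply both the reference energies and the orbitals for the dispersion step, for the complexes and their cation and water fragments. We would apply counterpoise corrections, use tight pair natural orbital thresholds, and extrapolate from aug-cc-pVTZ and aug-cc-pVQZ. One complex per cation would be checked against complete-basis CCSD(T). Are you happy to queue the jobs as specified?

Let's see whether anything about these particular complexes defeats the method. HFLD keeps electrostatics, exchange and induction at the Hartree–Fock level, so the charge is the first thing to consider. Hartree–Fock is known to overestimate water's dipole by several percent and underestimate its polarisability. For binding of roughly 10 to 20 kcal/mol, either error could approach your tolerance, but they act in opposite directions. I wouldn't rely on exact cancellation, and you aren't doing so, since each cation gets a CCSD(T) comparison.

What about the restricted reference? It would fail if a fragment were a radical or if separation broke an electron pair. Here, closed-shell complexes separate into closed-shell cations and water. Aromatic rings can show a Hartree–Fock instability towards spin-broken solutions, but for these ordinary singlets that would not signal real diradical character. Following it would introduce spin contamination, so restricted orbitals are the sensible choice throughout.

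A shared proton would be more troublesome, because both the fragment definition and the omitted correlation would then matter more. But pyridine and aniline have much higher gas-phase proton affinities than a single water molecule, so the proton stays on nitrogen. N-methylpyridinium has no N–H proton to transfer and binds through weaker C–H contacts. The division into fragments is clear in all six cases.

Numerically, counterpoise correction and augmented triple- and quadruple-zeta extrapolation should leave basis errors well below 1 kcal/mol, and tight thresholds should do the same for the local approximation. Fragment relaxation ought to be small for these fairly rigid partners, so electronic interaction energies are a reasonable measure of binding strength. The second geometry of each cation goes unbenchmarked, but it involves the same partners and similar physics, so I see no reason for a sharply different error. Cost is manageable at this size too.

I'm fairly confident you will get about the accuracy you want, and your existing checks would expose the most plausible shortfall. Yes, I'm happy to queue the jobs as specified.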